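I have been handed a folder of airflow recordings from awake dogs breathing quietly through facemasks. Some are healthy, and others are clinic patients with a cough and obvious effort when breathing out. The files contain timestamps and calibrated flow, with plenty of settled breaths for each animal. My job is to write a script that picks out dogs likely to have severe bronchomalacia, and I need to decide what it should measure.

Most people would start by scoring flow-volume scooping. But these dogs can dump their air early and then spend ages exhaling the remainder. Resampling by volume would leave me almost no points from that slow stretch.

I'll work against time, following each expiration until sustained inspiration. I need the share of that time left after flow sinks below 25% of peak. I'll also plot unexhaled volume and express its time average as a percentage of tidal volume. A large share and a percentage far under 50 would be suggestive, pending checks against blinded bronchoscopy.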